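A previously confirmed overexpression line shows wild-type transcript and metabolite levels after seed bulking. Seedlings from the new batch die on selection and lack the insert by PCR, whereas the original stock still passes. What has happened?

The new batch is almost certainly not your transgenic line, most likely because seed was mislabelled or harvested from the wrong plants. Silencing would leave the insert detectable by PCR.

The other possibility is that the original stock was still segregating and you bulked from a null plant, which is plausible if only one or a few unselected parents were used. Sow about 50 to 100 original seeds on selection. Uniform survival points to a mix-up, whereas roughly a quarter dying indicates segregation at one locus.

Either way, set the new batch aside and rebulk from PCR-confirmed plants of the original stock, bagging and harvesting each separately. Keep families whose progeny are all resistant, and recheck expression before pooling. Repeat any experiments that used the new seed.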